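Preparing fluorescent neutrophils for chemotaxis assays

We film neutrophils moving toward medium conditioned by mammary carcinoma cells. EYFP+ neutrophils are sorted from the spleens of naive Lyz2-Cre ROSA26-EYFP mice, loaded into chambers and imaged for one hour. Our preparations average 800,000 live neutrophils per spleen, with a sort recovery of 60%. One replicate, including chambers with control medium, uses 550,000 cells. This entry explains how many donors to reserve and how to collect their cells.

Budget with the standard splenic labeling rate of 60–80%, taking 0.7 as the working value.

1. Identify the tissue being sorted, because labeling depends on location. Within a mammary tumor, this reporter may mark only about a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. That can happen with homozygous Cre and almost fully labeled alveolar macrophages. Our donors are naive, and their cells meet carcinoma medium only after sorting, so the healthy rate is the right one.

2. Calculate yield as live target cells × labeled fraction × sort recovery, since both unlabeled cells and sorting losses reduce the harvest. Here, 800,000 × 0.7 × 0.6 gives 336,000 cells per donor.

3. Divide the requirement by that yield and round up. Since 550,000 ÷ 336,000 is about 1.6, reserve two mice per replicate. Even at 60% labeling, the pair supplies 576,000 cells. Using a tumor fraction would call for six mice and waste four.

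4. Gate live, single CD11b+ Ly6G+ cells before selecting EYFP, because the driver also marks other myeloid cells. Set the fluorescence boundary with a Cre-negative spleen so that background is excluded.

5. Record the positive percentage and the number collected. These routine figures keep the next booking accurate. Then load the chambers promptly, as neutrophils deteriorate quickly after isolation.

6. Revisit the budget if the assay ever moves to neutrophils taken from tumors. Findings on low tumor labeling differ among laboratories, so check your own model at its intended endpoint. Measure tumor, blood and lung from the same animals against a Cre-negative tumor-bearing control. The present assay can proceed without that pilot.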